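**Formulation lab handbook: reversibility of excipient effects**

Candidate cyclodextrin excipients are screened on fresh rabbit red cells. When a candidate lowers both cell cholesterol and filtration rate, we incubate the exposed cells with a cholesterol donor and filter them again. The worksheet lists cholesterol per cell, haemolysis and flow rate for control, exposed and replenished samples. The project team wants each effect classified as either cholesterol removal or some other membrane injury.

1. Confirm that cholesterol has returned without overshoot, but withhold classification. Normal totals can coexist with missing cholesterol-rich rim domains and slow flow, which invites a mistaken verdict of unrelated injury.
2. Expose live cells from all three samples to the cholesterol probe mCherry-D4 at 0.55 µM for 25 minutes at 20 °C, then rinse. Avoid filipin, because it distorts the cells.
3. Collect confocal images with identical temperature and spreading times, since both alter domains.
4. Check that controls show rim domains and exposed cells lose them. The supporting evidence is slight, so the pattern needs confirming in your rabbit cells.
5. Tally peripheral and central domains separately for each visible face. This matters most, because central domains can return alone and overall fluorescence does not reveal the difference.
6. Accept replenishment only when content, domain tally and rim share (rim divided by total) meet ranges established beforehand from controls. There is no validated universal threshold.
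7. If flow stays slow and the rim has not recovered, enter "organization not restored, cause unresolved", because neither explanation has been excluded.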